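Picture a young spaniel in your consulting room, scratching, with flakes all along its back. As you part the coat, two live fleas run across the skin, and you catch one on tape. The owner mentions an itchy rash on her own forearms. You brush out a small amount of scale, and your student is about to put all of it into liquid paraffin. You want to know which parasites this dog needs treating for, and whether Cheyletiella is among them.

Let the student mount the whole lot. Have them scan the entire coverslip in rows at ×40 total magnification, with the condenser lowered and the light moderate, looking for mites and their eggs.

Now, there are days when I would stop that student. Suppose we had seen no fleas, and treatment depended on finding a speck or two of flea dirt. A slide often misses so little. We would then keep half the dry debris for wet blotting paper, where digested blood spreads into a reddish halo, and believe a positive from either half.

But what is stuck to your tape? You have a flea. This dog is getting flea treatment whether the slide shows dirt or not, so an overlooked fragment costs you nothing. Your open question is about mites, and for that you want as much scale under the lens as possible. Record the fleas, read the slide, and if it shows no mites while that rash still worries you, go back and collect more.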